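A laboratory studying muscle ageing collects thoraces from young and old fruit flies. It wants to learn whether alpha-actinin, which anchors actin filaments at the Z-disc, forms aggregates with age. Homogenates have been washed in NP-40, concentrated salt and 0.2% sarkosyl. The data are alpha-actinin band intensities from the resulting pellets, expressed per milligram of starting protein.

Write the signal as S = fB + rA, where B is filament-bound protein, A is aggregate, and f and r are the fractions surviving extraction. Gentle washing can leave fB far above rA. Halving B then roughly halves S, even if A doubles.

For S to track A, f must approach zero while r stays appreciable. Therefore, intensify the washes on spare thoraces until pellets lack detectable actin yet still contain a known aggregate, and compare ages using that preparation. Harsh washing also lowers r, so some real aggregates will be missed.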